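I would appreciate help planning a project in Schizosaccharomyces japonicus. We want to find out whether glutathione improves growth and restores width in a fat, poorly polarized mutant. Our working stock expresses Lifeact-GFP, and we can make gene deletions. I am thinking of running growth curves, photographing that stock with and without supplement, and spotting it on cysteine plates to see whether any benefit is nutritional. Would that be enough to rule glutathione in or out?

Add measured widths from untagged cells before ruling it out. In S. pombe hob3∆ lacking the glutathione-degrading enzyme Dug1, glutathione restores roughly normal width in untagged cells, while Lifeact-GFP cells show no visible change. The reporter may leave little to correct, or changes may go unnoticed without measurement. Your species could behave differently, so treat this as a reason to check, and the S. pombe conditions below as starting points.

First, prepare untagged wild type, your mutant, and your mutant with the corresponding enzyme deleted. With Dug1 intact, even untagged hob3∆ fails to narrow. Run every strain untreated too, since that deletion alone corrects much of the hob3∆ defect.

Next, follow growth in twofold glutathione dilutions from 10.7 mM for 66 hours at 27°C. In hob3∆, the deletion strengthens rescue around 1–3 mM. That makes intact glutathione the likely active form, though healthier baseline growth or another metabolic route could also account for it.

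For the decisive measurement, grow cells with and without 1 mM glutathione for 16 hours at 30°C, in liquid EMM2 if your strains grow well in it. Stain with calcofluor and score width at the septum, septum shape and intensity separately in three biological replicates. Rescue equals untreated minus treated width.

Test cysteine and the other breakdown products in liquid as well as on agar, alongside a known auxotroph. Cysteine rescues hob3∆ growth in liquid yet fails on plates, where it also fails some true auxotrophs, so your spots cannot exclude nutrition. Losing rescue in an importer deletion would show only that uptake is required.

To draw conclusions from your tagged stock, grow tagged and untagged deletion strains together, with and without supplement, and measure them identically. Estimate masking as untagged rescue minus tagged rescue, with a confidence interval. If the tag shifts the baseline or response, try phalloidin staining of untagged cells first.

Start building the untagged strains now, and let their widths settle the shape question.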